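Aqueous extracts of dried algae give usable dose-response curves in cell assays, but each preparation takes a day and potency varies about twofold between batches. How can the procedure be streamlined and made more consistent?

The biggest gain is to stop extracting for each experiment. Make one large batch from a single, well-mixed lot of powder and freeze it in single-use aliquots, enough for the whole study.

As a starting method, suspend finely milled powder at 50 mg/mL in cold water and let it hydrate for 30 minutes. Sonicate on ice for three minutes of total on-time in ten-second pulses, then mix for an hour at 4 °C. Spin at 10,000 to 15,000 g for 20 minutes, pass through 0.45 and 0.22 µm PES filters, and store at −80 °C. That takes about three hours. Keep the volume, tube, probe depth and amplitude fixed, because uneven disruption is a common source of variation.

Bead-beating is better for tough-walled species such as Chlorella or Nannochloropsis. If the activity comes from polysaccharides, an hour at 80 °C is simpler, though it will inactivate most proteins. Compare any new method with your current one on the same plate before scaling up.

Dose by measured extract solids, which you can get by drying and weighing a few millilitres of each batch. This corrects for differences in yield. Track one relevant marker too, such as protein or total carbohydrate. If you have a freeze-dryer, drying the whole batch gives you better storage and more concentrated stocks.

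Some of that twofold spread may come from the assay, since cell-based EC50 values often vary that much between days. To find out, run three existing batches together on two or three days. If they agree within a plate but shift between days, tighten seeding density, passage range and serum lot. If older batches are consistently weaker, suspect storage. Other consistent differences point to the powder or extraction, and pooling preparations will even those out.

If your readout is toxicity and it tracks the powder lot, washable material, possibly growth-medium salts, may contribute. Try washing the powder twice in isotonic medium before any disruption, and test the washes too, since they may contain your active compound.

Finally, reserve one batch as a reference on every plate and report potency relative to it, so results stay comparable when you change lots.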